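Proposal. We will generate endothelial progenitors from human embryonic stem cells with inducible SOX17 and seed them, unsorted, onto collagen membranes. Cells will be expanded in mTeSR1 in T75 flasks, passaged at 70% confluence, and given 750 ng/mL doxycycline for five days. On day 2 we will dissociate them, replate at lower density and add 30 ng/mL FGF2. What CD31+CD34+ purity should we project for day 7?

Review. Crowding during conversion is the obvious concern, but the day-2 replating already deals with it.

My reservation is that a forecast based on the treatment alone ignores the route by which the cells reach it. Earlier nutrition can shape a response after the food has changed. In yeast, the ADH2 gene switch is strong in cells raised on ethanol, but weak in those that turn to ethanol after exhausting the glucose in minimal medium, possibly because protein synthesis has become limited.

The earlier diet here is mTeSR1. As written, I would project roughly 50–65%, so the membranes could receive many incompletely converted cells, and patchy endothelial coverage might be blamed on the collagen.

Please add adaptation to albumin-free E8 before banking or induction, since this can raise purity to about 90%. Three passages is a sensible start, though no minimum is known. The benefit is unexplained and documented in only one line, so confirm it against mTeSR1 cultures induced and harvested on the same days. Base the projection on that CD31/CD34 co-staining.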